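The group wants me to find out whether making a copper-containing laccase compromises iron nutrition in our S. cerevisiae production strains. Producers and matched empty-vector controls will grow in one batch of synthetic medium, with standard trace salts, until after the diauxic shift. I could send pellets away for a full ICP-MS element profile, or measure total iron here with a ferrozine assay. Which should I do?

Plasmid and selection effects would be most people's first concern, but the empty-vector controls share both.

I'm less comfortable equating how much of a nutrient a cell contains with whether it's getting enough. A cell in difficulty may keep its indispensable elements close to normal, and show the trouble only in ones it has no reason to manage. The laccase might divert copper from Fet3, which needs it for iron uptake, and ferrozine could still return a reassuring number. I'd then dismiss a limitation that a supplement might fix.

Poor copper supply or faulty iron uptake can raise molybdenum in this yeast, even when measured iron and copper don't fall. That's an unexplained observation with a small evidence base, and in other hands those metals do drop. Whether laccase production does either is what I have to check.

I'll send the pellets away, four cultures per strain, with ctr1Δ, fet3Δ and iron-limited wild type to establish whether Mo responds under our conditions. High Mo, low Fe or low Cu will each earn a follow-up. I'll interpret high Mo first as possible iron deficiency, perhaps from lack of copper, unless low K and Mn steer me towards the mitochondria. Then I'll supplement with copper and iron separately, see whether Mo returns to the control level, and compare growth on glycerol with and without each supplement.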